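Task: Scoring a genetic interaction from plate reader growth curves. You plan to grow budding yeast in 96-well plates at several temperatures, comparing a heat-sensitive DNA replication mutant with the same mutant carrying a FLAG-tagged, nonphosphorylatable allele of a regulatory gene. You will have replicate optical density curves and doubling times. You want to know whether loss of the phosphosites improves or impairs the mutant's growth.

Replicate wells can agree closely and still support the wrong claim, because every well of the double mutant carries the same tag and background along with the substitutions.

The known warning comes from yeast mitotic exit. Untagged net1-6cdk suppresses cdc15-2 and dbf2-2 in W303, but a version with C-terminal TEV-9Myc is briefly reported to aggravate them. That could reflect the tag, alone or with the substitutions, or an unseen strain difference. It is not known to extend to FLAG or your gene, so test your own case.

Make a scarless allele containing only the substitutions, at the native locus, in the replication mutant's background. Sequence it and cross it in. Run wild type, single mutants, the untagged double and the FLAG double on one plate, all in that background. Include temperatures where the replication mutant grows well and where it struggles, so either direction is visible.

If both doubles behave alike, FLAG isn't deciding the interaction. If they diverge, add FLAG-tagged wild type and independent isolates to separate the causes. Score the interaction from the untagged curves.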